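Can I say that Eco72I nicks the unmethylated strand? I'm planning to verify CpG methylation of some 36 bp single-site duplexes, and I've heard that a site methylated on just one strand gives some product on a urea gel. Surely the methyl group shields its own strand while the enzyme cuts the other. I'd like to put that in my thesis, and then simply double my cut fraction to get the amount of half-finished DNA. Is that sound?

No, you can't state that mechanism or take a factor of two from it. You can state the pattern. In short duplexes given 1.8 units per pmol for 16 hours at 37 °C, Eco72I cuts unmethylated sites completely, cuts hemimethylated sites partly whichever strand is methylated, and leaves fully methylated sites almost untouched.

The cause of the partial cutting is unsettled. Nicking one strand of every duplex and breaking both strands of half the duplexes can look alike once urea separates the strands. "Roughly half" is also too loose to serve as a conversion factor, and doubling would count any unmethylated molecules twice.

Fortunately, your verification needs no mechanism.

1. For each flanking context, anneal synthetic oligos into four controls: unmethylated, top-methylated, bottom-methylated and fully methylated.
2. Digest them under the conditions above, together with your sample and its unmethylated counterpart. Run everything on 20% polyacrylamide with 8 M urea, and confirm that the unmethylated DNA is completely cut.
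3. Measure h, the cut fraction of the hemimethylated controls, at your sample's units per site and digestion time. If the two differ, the smaller gives the safer bound.
4. If you want to use native gels, first run the controls on both types, because nicked duplexes look intact without urea. Stay with denaturing gels if cutting shows only there.
5. If your DNA has MspJI sites, cross-check at 0.45 units per pmol. Cutting confirms methylation, though it doesn't prove that both strands carry it.
6. Measure your sample's cut fraction, C. Since C ≈ N + hH, where N and H are the unmethylated and hemimethylated fractions, the incompletely methylated share lies between C and C/h.

Write in your thesis that hemimethylated sites are partly cut under these conditions, report your own h, and accept only those duplexes whose C/h falls within your tolerance.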